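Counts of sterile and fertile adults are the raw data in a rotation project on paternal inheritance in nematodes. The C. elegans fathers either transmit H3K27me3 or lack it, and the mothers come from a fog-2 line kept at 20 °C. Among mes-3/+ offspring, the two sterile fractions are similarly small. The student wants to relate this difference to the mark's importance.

Each count reflects sperm marking, maternal genotype M, offspring genotype Z and temperature history T. Subtracting sterile fractions gives

D(M, Z, T) = P(sterile | unmarked, M, Z, T) − P(sterile | marked, M, Z, T).

Matching controls therefore leaves D dependent on the mother. A large D reportedly requires mes-3/+; fem-2(ts) mothers, though comparative evidence is lacking. With them, most heterozygotes from unmarked sperm are sterile, so Z alone cannot explain D near zero. Remeasure using those mothers, feminized at 24 °C, with broods at 15 °C. Then vary the feminizing mutation and rearing temperature separately.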